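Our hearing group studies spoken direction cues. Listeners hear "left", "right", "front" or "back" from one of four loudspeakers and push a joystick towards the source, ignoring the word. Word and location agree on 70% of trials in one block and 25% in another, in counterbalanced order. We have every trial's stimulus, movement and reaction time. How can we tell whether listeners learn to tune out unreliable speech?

These reaction times arise partly from memory. A spoken word revives the movement last made to it, however many trials ago, and helps when that movement is needed again. Such matches favour congruent trials by 60 percentage points in your 70% block and by none in the other. This can imitate tuning out, even after previous-trial adjustment.

Before filtering, find each word's latest presentation within listener and block, from any loudspeaker. Code `match` as +0.5 if that movement is now required, or −0.5 otherwise. Omit first presentations and trials with errors now, just before or at that presentation. Analyse first blocks separately if position moderates the effect.

Fit a multilevel `congruency * block` model, then add `match` on the same trials. Also test congruency by last-presentation congruency, an overlapping retrieval account, alone and alongside `match`.

Visual findings are mixed and may not transfer to hearing, so check whether the interaction falls by about 0.6 times the matching benefit. If it vanishes, retrieval suffices. Any remainder could be either attention or accumulated word-movement learning.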